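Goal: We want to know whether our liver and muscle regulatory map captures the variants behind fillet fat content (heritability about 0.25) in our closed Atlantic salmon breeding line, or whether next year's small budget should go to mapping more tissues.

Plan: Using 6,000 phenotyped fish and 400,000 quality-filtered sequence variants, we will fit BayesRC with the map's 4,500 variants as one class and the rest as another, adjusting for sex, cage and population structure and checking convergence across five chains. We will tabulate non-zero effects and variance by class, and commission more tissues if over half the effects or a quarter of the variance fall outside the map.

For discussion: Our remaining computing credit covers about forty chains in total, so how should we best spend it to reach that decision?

Our map holds just over 1% of the variants, leaving 395,500 in the other class. If the model gives non-zero effects to only 0.1% of those, that is about 400 effects, which would outnumber the 225 we would get from 5% of the mapped variants. Tiny effects are hard to distinguish from zero, so the prior could largely decide whether we cross our count threshold.

The variance threshold has a related weakness. In a closed line, we expect long shared haplotypes, so a causal variant inside the map will probably have many outside neighbors carrying nearly the same information. BayesRC can learn to favor the mapped class, but it may still spread substantial variance across those neighbors. Our rule treats where the model places an effect as where the cause lies, and we have not shown that it can make that distinction in these fish. Even a complete map might fail both tests.

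The other concerns look smaller. Six thousand fish should be enough to estimate overall genetic variance at a heritability of 0.25, and we already account for sex, cage and structure. Five chains give us a reasonable convergence check. Running more on the real phenotypes would reduce sampling noise, but they could all agree on the same misallocation.

We can measure that misallocation by simulating phenotypes on our own genotypes, where we choose the causal variants. We should expect some leakage out of the map with fair confidence, although we cannot yet say whether it is enough to overturn the decision.

We should therefore spend thirty chains on simulations first, using a heritability of 0.25 and the planned model. Fifteen would analyze separate traits caused entirely by mapped variants, and fifteen would analyze traits with a quarter to a half of their genetic variance outside, with both sets spanning few to many causal variants. Five more would repeat selected simulations to check convergence, leaving five for the real data. We commission more tissues only if the two sets separate and our real result falls clearly among the incomplete maps. If they overlap broadly, this analysis cannot judge the map, and we should hold the money.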